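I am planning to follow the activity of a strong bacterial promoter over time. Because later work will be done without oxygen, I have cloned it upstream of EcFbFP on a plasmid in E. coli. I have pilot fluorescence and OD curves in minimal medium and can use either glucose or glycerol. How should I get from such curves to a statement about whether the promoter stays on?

Most people would divide fluorescence by OD and treat any fall as the promoter switching off. With your construct, that could be wrong. Strongly expressed EcFbFP, like PpFbFP, can drift downward in minimal medium under a constant promoter, more so with glycerol. Degradation is part of the reason, and insufficient flavin mononucleotide may be another. The first two steps below matter most.

1. Move to iLOV. EcFbFP has better flavin loading when purified, but iLOV tends to report more faithfully in these cells. Tagging EcFbFP for degradation is no cure.

2. Put YFP or GFP behind the same promoter in the same vector and host. Compare the strains with aeration, which this benchmark requires, in your chosen carbon source. If the promoter is IPTG-inducible, span 0.01 to 10 mM.

3. Excite flavin reporters at 450 nm and collect at 495 nm. Define c as fluorescence/OD minus that of nonexpressing cells. Background is important because iLOV has about an eighth of EGFP's brightness.

4. Find each culture's straight stretch of ln(OD), perhaps OD 0.4 to 0.8, and fit the growth rate μ. Slower growth reveals burden, although EcFbFP can drift without it.

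5. Fit the slope s of ln(c) against time. Net production per biomass is c(μ + s). Zero slope means steady state, −μ means no net production, and anything steeper requires loss beyond dilution.

6. Accept a promoter trend only when the benchmark shares it. Otherwise, blot equal biomass at three exponential-phase times. Declining protein points to degradation or reduced synthesis, while constant protein with declining signal points to incomplete flavin loading. Change reporter or conditions until the profiles agree.

This advice rests on one strain followed for about a doubling without long pre-induction, so measure the drift yourself. When you remove oxygen, check iLOV against mRNA before trusting it quantitatively.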